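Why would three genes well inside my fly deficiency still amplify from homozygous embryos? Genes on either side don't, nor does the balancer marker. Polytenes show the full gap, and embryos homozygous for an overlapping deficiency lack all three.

My best bet is that the stock carries those three genes somewhere else, as a small piece transposed when the deficiency was made or as an unrecorded duplication. Polytenes would still show the gap, and a small insertion is easily missed. Alternatively, a fragment may have been retained between the breakpoints, too small to see as a band.

Your controls largely dispose of the usual explanations. Maternal DNA or misidentified embryos should also give the flanking genes and balancer marker, while the blank overlapping deficiency argues against nonspecific primers.

Sequence the products to confirm their identity, then outcross and recover your deficiency over the overlapping one, with the other chromosomes replaced. Test about 20 single embryos of that genotype, using a flanking gene missing from both deficiencies to identify them and an outside locus as a DNA control. If the three genes segregate away together, the copy is separable and you can establish a clean stock. If they always follow the deficiency, it is on that chromosome.

For the exact structure, sequence heterozygous adults at about 30-fold coverage, preferably with long reads, and confirm the new junctions by PCR.

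Until that is settled, don't treat this deficiency as null for those genes or exclude them because it complements a mutation. Use the overlapping deficiency for those tests.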